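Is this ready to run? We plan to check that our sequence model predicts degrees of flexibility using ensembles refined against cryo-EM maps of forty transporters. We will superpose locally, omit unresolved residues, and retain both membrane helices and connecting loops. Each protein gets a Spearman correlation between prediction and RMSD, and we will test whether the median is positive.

Each correlation mixes two readily distinguished populations. When one generally lies above the other, separating them yields a positive score without any grasp of the gradations.

Membrane helices are easy to spot from sequence, and your loops probably vary more. That contrast flatters predictors tested on NMR ensembles. If it holds in yours, a simple helix finder would pass as a flexibility model.

Before running, change the criterion to outperforming predicted secondary structure. Assign coil 3, strand 2 and helix 1 from sequence alone, and score this rule identically, averaging tied ranks. Take model minus rule for each transporter, and require a positive median with a significant Wilcoxon signed-rank test. Add a structure-based simulation suited to membrane proteins to show what is attainable. The corresponding figure for small NMR proteins is roughly 0.7, but measure it afresh for these.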